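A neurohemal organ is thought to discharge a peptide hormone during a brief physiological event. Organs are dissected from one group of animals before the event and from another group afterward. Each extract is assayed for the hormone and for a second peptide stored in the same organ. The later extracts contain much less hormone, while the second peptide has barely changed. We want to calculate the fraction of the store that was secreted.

An assay measures only the tissue that reaches the tube. Let S be the true store, f the fraction of it in one small region, and L the fraction of that region lost in dissection. Then:

Measured content = S × (1 − fL).

Assuming the same f at both stages:

Measured after/before ratio = true ratio × (1 − f × L_after) / (1 − f × L_before).

The usual estimate, 1 − after/before, therefore requires equal recovery at both stages. If f is near 1 and the region tears away mainly afterward, an untouched store appears emptied. An evenly spread reference has a small f, so it hardly moves. **A recovery control must share the target's location.**

Shore crab pericardial organs fit this description. Ecdysis-triggering hormone (ETH) is concentrated on the anterior and posterior bars, which are easily lost around the molt, whereas crustacean cardioactive peptide (CCAP) occurs throughout. Dissection alone can mimic about 95% ETH depletion with little change in CCAP.

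The procedure follows from the equation.

1. Locate both peptides by whole-mount double immunolabeling to see whether they share regions.
2. Bring L close to zero, which matters most. Score target-rich regions before extraction, exclude on anatomy alone, and report exclusions by stage. Specify amounts per organ or per pair.
3. Hold stage constant and compare complete with deliberately trimmed organs. If trimming reproduces the drop, unscored samples cannot demonstrate depletion.
4. Compare intact organs immediately before and after the event, staining others for terminals that are present but emptied.
5. Measure release in finely staged hemolymph, confirming HPLC co-elution with synthetic peptide.
6. Calculate circulating amount = concentration × hemolymph volume, with 1 nM equal to 1 pmol/ml. This ignores clearance and tests only whether stores could supply the peak.

If L is unknown, report recovered amounts, acknowledge possible stage-dependent tissue loss, and give no percentage.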